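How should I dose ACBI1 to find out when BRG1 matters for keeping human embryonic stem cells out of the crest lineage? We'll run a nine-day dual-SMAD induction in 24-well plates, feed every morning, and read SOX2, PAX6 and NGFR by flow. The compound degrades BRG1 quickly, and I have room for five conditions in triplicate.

The period you're looking for could open the instant the signal arrives. A treatment begun at that point may miss it, because neither a protein nor its influence vanishes instantly.

That is probably why ACBI1 started anywhere from day 0 to day 3 fails to raise NGFR, although nobody knows whether leftover BRG1 or sluggish chromatin is to blame. Spread your conditions over those starts and you could decide that BRG1 never matters.

Build the experiment around a 24-hour pretreatment, even with so quick a compound. Use 0.5 µM, initially in pluripotency medium, and check BRG1 loss, OCT4 and NANOG on day 0. Your five conditions are DMSO, day −1 to 9, day 0 to 9, day −1 to 0, and day −1 to 3. The second is your benchmark, and each later one changes just one end of it. Expect NGFR-positive, SOX2/PAX6 double-negative cells to increase in only the second and fifth.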